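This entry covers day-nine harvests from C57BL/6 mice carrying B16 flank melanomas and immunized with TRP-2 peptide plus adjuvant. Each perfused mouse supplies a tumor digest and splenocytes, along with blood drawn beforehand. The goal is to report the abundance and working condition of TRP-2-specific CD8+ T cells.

1. Run tetramer and IFN-γ staining on separate aliquots, stimulating the latter for five hours (1 µg/mL peptide, brefeldin A after hour one). Abundant peptide reveals impaired cells that tetramer misses.
2. Divide tetramer frequency by IFN-γ frequency, both background-subtracted. Below one in tumor but near one in blood suggests undercounting. Check every cohort, because supporting evidence is limited.
3. Never report the inverse as "percent functional," because its denominator may be incomplete.
4. Compare peptide sensitivity, IFN-γ brightness, TNF-α, and CD107a against spleen, because weak producers still count as positive.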